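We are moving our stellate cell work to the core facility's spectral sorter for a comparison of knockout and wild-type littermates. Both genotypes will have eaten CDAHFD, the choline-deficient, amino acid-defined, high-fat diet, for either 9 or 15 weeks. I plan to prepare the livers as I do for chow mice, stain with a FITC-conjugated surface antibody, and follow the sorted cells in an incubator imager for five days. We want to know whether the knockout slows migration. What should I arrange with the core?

The most important arrangement is antibiotic coverage that begins at digestion and continues through the sort. These livers probably carry bacteria from the gut, so even a spotless instrument can deliver consistently contaminated cultures. Success with chow mice will not warn you of this.

Prepare digestion, wash, gradient, staining and sorting buffers with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Only the opening EGTA perfusion is exempt. Some bacteria may survive, so include antibiotics during imaging. Treat all groups alike, since effects on prolonged culture are unknown.

Rehearse with a spare diet mouse, a chow mouse and a well of buffer, and look for bacteria each day. If only the diet well grows them, follow up with 16S qPCR on liver.

For digestion, deliver 50 mL of collagenase I (375 U/mL) and dispase (2 U/mL) at 6 mL/min, then hold the minced tissue at 37°C for 25 minutes. Centrifuge for 15 minutes at 600 g, skim the fat, wash in PBS to limit losses and run the Nycodenz gradient.

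Replace FITC and bring unstained cells. Fibrosis does not simply strip away droplets: these livers yield swollen, droplet-filled cells that emit green under 488 nm excitation, whereas quiescent cells show only blue under 405 nm. Use chow cells to place the green boundary.

Request a 100 µm nozzle, 25 psi and linear side scatter from the 561 nm laser, if available. Start at medium scatter, where intact cells are roughly twice as frequent as at high scatter. Confirm this on your instrument by examining trial fractions for distinct droplets, rejecting uniformly bright, opaque cells.

Complete each isolation within the day and seed from hemocytometer counts, because event totals run high. Finally, stain both genotypes for CD45, F4/80 and desmin, since macrophages among these presumed stellate cells could distort your migration comparison.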